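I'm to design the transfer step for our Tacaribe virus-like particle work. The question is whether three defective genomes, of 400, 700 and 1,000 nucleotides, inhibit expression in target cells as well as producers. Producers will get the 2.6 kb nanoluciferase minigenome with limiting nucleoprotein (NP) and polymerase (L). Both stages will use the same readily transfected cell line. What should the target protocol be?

I could make the final readout as strong as I liked, and that gives me pause. If it takes only a little activity to look normal, looking normal proves very little. I remember that platelets with partly inhibited myosin spread into ordinary shapes while pulling much more feebly, probably because a small share of their motor activity suffices for spreading.

Targets full of NP and L would offer me the same false reassurance. Less minigenome could be packaged, yet the light would hardly change, probably because there would be enough machinery for every template. I might write off all three constructs as acting only in producers.

So my primary targets will stay untransfected, since overexpressed NP and L buy signal at the cost of hiding most interference. I'll move the supernatants at 72 hours and read three days later. Each will also go on a supplemented set, and I'll express results relative to each set's own control without a defective genome. Before believing the untransfected ratios, I need that control to be well above background from L-free producers and to fall on dilution. If it's too dim, I'll titrate helpers, scaled to well area, and repeat the dilution test before trusting any negative.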